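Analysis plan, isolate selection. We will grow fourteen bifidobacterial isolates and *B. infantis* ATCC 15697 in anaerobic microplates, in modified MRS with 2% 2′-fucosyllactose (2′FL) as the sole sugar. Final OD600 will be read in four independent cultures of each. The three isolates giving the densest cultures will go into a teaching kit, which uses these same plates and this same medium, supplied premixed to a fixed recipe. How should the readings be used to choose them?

Isolates will be ranked directly on final OD at 2% 2′FL.

A single high concentration can mislead when the aim is to grade how well a strain is able to grow on a sugar. In modified MRS, ATCC 15697 peaks at 0.4–0.8% 2′FL and reaches only a little over half that OD at 2%. Grading attainable growth would therefore call for a concentration series. Here, however, the kit's recipe is fixed at 2%. An isolate that grows more densely on less sugar would never show that advantage in the kit, so 2% is the relevant condition.

All cultures will receive the same starting density and incubation time. Wells will be resuspended before reading, and the uninoculated medium blank will be subtracted. We will calculate each isolate's mean and standard deviation across its four cultures, and report these as "final OD600 in kit medium with 2% 2′FL."

No additional concentrations are needed. The three isolates with the highest means will be selected.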